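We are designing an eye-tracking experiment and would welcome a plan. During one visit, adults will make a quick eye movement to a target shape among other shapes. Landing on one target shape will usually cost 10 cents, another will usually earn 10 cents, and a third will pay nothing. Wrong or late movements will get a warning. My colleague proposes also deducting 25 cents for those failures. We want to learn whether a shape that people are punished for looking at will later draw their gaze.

Remove the 25-cent deduction, and confirm that looking at the loss shape pays less than missing it. If a correct look loses 10 cents 80% of the time and wins 10 cents otherwise, its expected payoff is 0.8 × (−10) + 0.2 × 10 = −6 cents. Against a free miss, that punishes looking. Against your colleague's deduction, it rewards looking by 19 cents.

In single-session speeded color search with 10-cent stakes and negative feedback, people average about two-thirds correct on the loss color despite free misses, slipping late. That color later distracts no more than a trained neutral one. Whether eye movements to shapes follow suit is unsettled, so build your training as follows and pilot all of it.

1. Counterbalance the shapes across roles. Use the loss odds above, reverse them for gain, and leave neutral unpaid. Start people at $10 and keep the rules undisclosed.

2. Beep after wrong movements and display "Too Slow" after late ones. The color task uses about 600 trials and an 800 ms deadline. Start from that length, with a deadline that keeps eye movements speeded.

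3. Make each target the shape with the fewest correct looks so far, choosing randomly among ties. This equates successful practice even when accuracy differs.

4. Plot accuracy and timeouts for each shape, block and person, because an average can hide people who quit. Afterward, ask which shape lost money and whether they avoided it deliberately.

5. Test the shapes as distractors in an unrewarded search. Compare looks to the loss shape with looks to the trained neutral shape, since a new shape would confound loss with having been a target.

If pilot participants abandon the loss shape, try lower stakes or fewer trials first. If neither their behavior nor their answers reveal learning, strengthen the training. If either reveals it and they keep responding, run the study with matched counts.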